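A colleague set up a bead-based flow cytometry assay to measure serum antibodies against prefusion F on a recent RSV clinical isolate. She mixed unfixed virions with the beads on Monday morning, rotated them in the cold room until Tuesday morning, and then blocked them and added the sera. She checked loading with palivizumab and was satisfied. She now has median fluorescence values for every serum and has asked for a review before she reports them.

Each fluorescence value arises from antibodies binding whatever forms of F remain on the beads when serum is added. Many RSV clinical isolates are less stable at 4 °C than at 20 °C, and a sensitive one can lose over half its prefusion index during a day in the cold. Palivizumab binds both conformations, so her loading check would still look normal. Her values may therefore understate prefusion-specific binding.

The most useful change is to load fresh beads at a controlled 20 °C and use them at once. She should proceed as follows.

1. Start with one to two hours in PBS, since prefusion F also declines at 20 °C. Keep blocked beads out of the refrigerator, and do not assume ice is safe.
2. Compare 4 °C with 20 °C at baseline, 12 hours, 24 hours and the planned loading time, counting any cold purification as exposure. Passing at 12 hours does not validate a longer hold.
3. Stain at least three replicates with prefusion-specific AM22 and three matching replicates with palivizumab. Subtract background to obtain P and T, respectively.
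4. Calculate P/(P + T) and divide by its baseline value. This gives relative retention rather than the true fraction of prefusion molecules.
5. Adopt the condition with the best retention and adequate total signal, and include both antibodies in every run. If neither overnight condition stays near baseline, load beads on the day of use.
6. Titrate infectivity separately if it matters. Noninfectious virions can still give prefusion signal, and rewarming does not restore infectivity.

The conformational evidence is limited to one isolate in suspension, so bead-bound virions may differ, and the suggested buffer and loading time are untested. Some isolates tolerate cold. If hers does for the full exposure, this concern about her existing values falls away. Otherwise, she should rerun the sera.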